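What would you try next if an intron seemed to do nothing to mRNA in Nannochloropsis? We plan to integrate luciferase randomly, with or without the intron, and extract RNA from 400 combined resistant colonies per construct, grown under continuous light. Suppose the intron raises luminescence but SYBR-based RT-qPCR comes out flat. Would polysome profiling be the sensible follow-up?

Best answer: You would be comparing two assays with different detection limits on a mixture that might contain few producers. As producers become rarer, the assay with more background loses sight of a difference first. The two then disagree without any interesting biology behind it.

If most of your colonies are silent, RT-qPCR could be that assay, and you'd spend weeks on polysomes pursuing what was really extra mRNA. Unscreened Chlamydomonas pools can hide transcript differences like this, probably because non-expressers dilute them. That rests on a single study, with inconsistent experience elsewhere, so treat it as a possibility to test in Nannochloropsis.

First measure activity in equal numbers of individual clones, perhaps 160 per construct, correcting for parental signal and cell density. If few express, take the best five of each. At 2% positive you'd need about 250 colonies on average to find five, so enlarge both screens if necessary. Retest, extract each clone separately, and repeat the RT-qPCR. If dilution was responsible, mRNA should now track activity. Report this as a top-expresser comparison, accompanied by both fractions expressing.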